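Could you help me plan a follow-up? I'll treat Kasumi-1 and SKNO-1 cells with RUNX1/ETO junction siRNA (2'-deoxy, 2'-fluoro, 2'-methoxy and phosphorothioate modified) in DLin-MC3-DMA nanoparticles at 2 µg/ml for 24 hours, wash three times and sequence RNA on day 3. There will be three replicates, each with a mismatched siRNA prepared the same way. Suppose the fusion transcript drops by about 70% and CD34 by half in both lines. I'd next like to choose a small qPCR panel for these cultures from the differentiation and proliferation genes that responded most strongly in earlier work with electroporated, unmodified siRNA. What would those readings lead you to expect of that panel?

If I imagine this panel failing despite clean controls, I trace the failure to borrowing genes from a different delivery method. Could the lipid or modifications change the signature? The mismatched siRNA accounts for their shared effects, but cannot reveal an interaction with knockdown. That interaction would have to override the strongest RUNX1/ETO responses, which seems unlikely. Both siRNAs remove the same transcript through the same machinery, and halved CD34 in both lines suggests the usual downstream programme is responding. I'd expect carrier effects mainly in lipid metabolism and stress genes.

I also wonder about timing. If the earlier responses followed prolonged knockdown, late maturation markers could still be weak on day 3. That should affect their size more than their direction.

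I'd therefore expect the panel largely to reproduce the earlier pattern in both lines, with differentiation genes rising and proliferation and self-renewal genes falling relative to mismatch, though fold changes may differ. If they are on your list, CEBPA, CTSG and LAPTM5 are sensible candidates to rise, and CCND2 and TERT to fall. I'd go ahead, including the fusion and CD34, and use the sequencing to choose stable reference genes.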